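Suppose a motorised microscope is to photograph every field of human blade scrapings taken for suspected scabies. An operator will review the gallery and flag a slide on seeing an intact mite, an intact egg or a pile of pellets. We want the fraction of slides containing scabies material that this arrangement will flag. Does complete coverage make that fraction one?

Among slides with scabies material, let f be the share holding fragments but nothing intact, and p the share of those also holding pellets. The rule misses f(1 − p), so it flags 1 − f(1 − p), even with complete coverage. With f near a third, as in manual reading, up to a third are lost. Your f may differ, and operators who already accept pieces might gain nothing from new categories. Therefore define mite and shell fragments and reread consecutive galleries blind, through 30 to 50 positives. If negatives contain fragments that two readers confirm, record these separately and flag them too.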